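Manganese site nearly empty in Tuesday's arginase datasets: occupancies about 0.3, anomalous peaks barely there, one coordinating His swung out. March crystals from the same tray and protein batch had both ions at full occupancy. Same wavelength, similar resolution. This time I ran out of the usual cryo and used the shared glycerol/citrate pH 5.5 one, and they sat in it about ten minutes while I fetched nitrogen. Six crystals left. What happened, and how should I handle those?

The citrate cryo almost certainly stripped the manganese. Citrate chelates Mn(II), pH 5.5 weakens binding by protonating the histidine ligands, and ten minutes is ample in a small crystal. The swung-out His fits an emptied site. Ageing of the drops since March is possible, but much less likely.

Assuming the six are still in their drops, they should be fine:

1. Remake the March cryo at the growth pH, without citrate, and add 2 to 5 mM fresh MnCl2 just before use.
2. Have the nitrogen and pucks ready before opening the well.
3. Freeze two crystals after 10 to 20 seconds in cryo, keeping four in reserve if beamtime allows.
4. Collect at the same wavelength and compare anomalous peaks and the His position with March. Full sites would support the citrate explanation.
5. If occupancy is still low, soak two more in mother liquor with 5 to 10 mM MnCl2 for an hour, extending to overnight if needed. Replace any solution that browns.

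If the six also went through citrate and are still unfrozen, rinse them in mother liquor and go straight to step 5. If they're already frozen, try thawing and soaking just one, as diffraction may suffer, and set up a fresh tray.

Keep Tuesday's data, which could make a useful metal-depleted comparison.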